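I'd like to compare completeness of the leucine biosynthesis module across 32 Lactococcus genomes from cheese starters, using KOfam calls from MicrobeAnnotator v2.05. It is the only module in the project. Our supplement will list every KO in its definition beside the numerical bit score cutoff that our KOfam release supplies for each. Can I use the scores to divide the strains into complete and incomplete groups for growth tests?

Every KO in your module has a numerical cutoff, and that settles it. MicrobeAnnotator v2.05 inflates completeness when a module includes KOfam profiles with no bit score threshold, because it accepts their hits without filtering by score. Such calls may occur elsewhere in your output, but none can count toward this module. Removing them from the KO list would leave your leucine scores where they are.

Read those scores in the normal way, as predictions from gene content. Divide the strains into your two groups and go ahead with the growth tests.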